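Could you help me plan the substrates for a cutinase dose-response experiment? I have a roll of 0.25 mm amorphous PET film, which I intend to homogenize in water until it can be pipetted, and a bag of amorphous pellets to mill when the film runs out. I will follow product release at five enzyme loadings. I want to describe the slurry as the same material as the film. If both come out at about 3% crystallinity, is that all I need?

You need one more measurement, because long wet homogenization makes part of the film's mobile amorphous material rigid while leaving crystallinity essentially where it was.

Set aside some intact film and run it against dried slurry by differential scanning calorimetry, calibrated for heat capacity. Take everything from the first heating, as a melted sample has lost its processing history. The key reading is the height of the glass-transition step, ΔCp, which comes from mobile material alone.

Working per gram, divide ΔCp by 0.405 J/(g·K) to get the mobile fraction. For crystallinity, subtract the magnitude of the cold-crystallization enthalpy from the melting enthalpy and divide by 140 J/g. The rigid fraction is one minus those two fractions.

If the slurry has a lower step at equal crystallinity, it differs from your film. That has not been shown to make it less digestible, so keep using it and state its fractions. When you move to the pellets, freeze them in liquid nitrogen before milling, and give that powder the same comparison with its source.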